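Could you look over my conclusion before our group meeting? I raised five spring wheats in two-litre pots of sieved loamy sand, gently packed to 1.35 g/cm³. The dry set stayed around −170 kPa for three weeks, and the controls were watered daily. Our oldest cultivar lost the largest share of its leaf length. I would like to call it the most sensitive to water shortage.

You may have ranked sensitivity to hard soil. Even gently packed loamy sand can approach 1 MPa with such drying, and 0.75 MPa stunts wheat that has ample water.

First, compare wet and dry pots with a penetrometer. Next, grow all five in sand columns standing in nutrient solution, loading a 14 cm surface disc with 17 kg and giving controls foam dummies. Similar stressed-to-control leaf length ratios and rankings in both systems would support impedance.

At the meeting, say "sensitive to moderate soil drying", and explain that water shortage remains unproven.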